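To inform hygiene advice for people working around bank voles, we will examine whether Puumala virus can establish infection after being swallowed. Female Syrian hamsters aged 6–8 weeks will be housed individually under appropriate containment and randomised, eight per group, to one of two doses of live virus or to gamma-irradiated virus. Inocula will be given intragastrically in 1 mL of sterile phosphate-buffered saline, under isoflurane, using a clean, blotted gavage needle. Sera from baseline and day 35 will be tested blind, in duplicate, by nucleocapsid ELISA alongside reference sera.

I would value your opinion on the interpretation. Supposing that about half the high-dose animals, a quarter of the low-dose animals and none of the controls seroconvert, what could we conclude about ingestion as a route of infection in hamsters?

You could conclude that Puumala virus delivered to the stomach can infect hamsters, which supports ingestion as a possible route. Seroconversion with live virus but not with a matching dose of irradiated virus points to replication, since swallowed antigen alone would affect both. The blotted needle limits deposition in the mouth, and individual housing guards against spread between animals.

Might the saline have shielded the virus from stomach acid? A millilitre of PBS contains only about 10 µmol of phosphate, so any rise in pH should be temporary as secretion continues. An ordinary meal buffers considerably more, and drinking also dilutes stomach contents. Virus swallowed with food or water would have comparable protection, so the vehicle does not undermine the conclusion.

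Four of eight against two of eight is too few to establish a dose response, and these proportions are not estimates of human risk. The result would nevertheless give reasonable support to advice on washing hands and protecting food around voles.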